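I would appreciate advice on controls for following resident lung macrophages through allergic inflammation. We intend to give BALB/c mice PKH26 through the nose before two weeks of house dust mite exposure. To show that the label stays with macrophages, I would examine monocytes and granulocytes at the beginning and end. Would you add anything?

Those standard checks can overstate specificity. Monocytes and granulocytes remain essentially unlabeled, whereas cells gated as CD11b-positive dendritic cells show a temporary signal between your sampling points.

Add two challenge-week harvests and measure that gate in three groups: dye with allergen, dye with time-matched saline, and allergen alone to set thresholds. Keep your early harvest, since alveolar and interstitial macrophages each start around four fifths labeled and need separate baselines. Exclude the CD68-low dendritic cells, and interpret residency only within CD68-high macrophages.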